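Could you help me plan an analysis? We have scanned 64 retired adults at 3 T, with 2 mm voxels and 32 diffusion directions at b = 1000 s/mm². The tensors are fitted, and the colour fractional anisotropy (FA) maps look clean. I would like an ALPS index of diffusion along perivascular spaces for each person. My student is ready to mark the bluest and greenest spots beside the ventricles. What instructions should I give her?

Give her a map that reveals crossing fibres first. Colour reports only the dominant direction, so even the bluest spot, with normal FA, can contain left–right fibres. These raise Dxx and can inflate the index by roughly a tenth.

1. Divide the middle tensor eigenvalue by the smallest, giving λ2/λ3.
2. Black out voxels above 1.8 on a copy of the colour map. This cutoff is empirical, so check on pilot scans that known crossings darken and coherent tracts survive, then freeze it.
3. With participant details hidden, find the slice through the lateral ventricle bodies that best separates blue projection from green association fibres.
4. On the darkened copy, put a 2 × 2 voxel region in each band on both sides, avoiding black voxels and lesions.
5. Calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).

Have her place regions independently on the ordinary map too, and report both results. Expect lower adjusted values, partly because λ2/λ3 resembles the index itself. Sparse or shallow crossings will escape, and neither result is a validated measure of glymphatic function.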